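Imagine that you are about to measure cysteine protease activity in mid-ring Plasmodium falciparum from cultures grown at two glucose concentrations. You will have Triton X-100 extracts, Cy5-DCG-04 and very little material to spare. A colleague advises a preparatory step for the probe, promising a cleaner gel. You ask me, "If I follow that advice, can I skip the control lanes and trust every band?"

No, you still need the control. The advice itself is sound: an hour in 10 mM NaOH and 10% DMSO makes this probe more selective in ring extracts, where the untreated ester lights up plenty of proteins that aren't active cysteine proteases. But a cleaner lane can still contain background, and the gain isn't assured for every probe batch. So put untreated probe, with and without inhibitor, on your first gel for comparison. Then treat the probe routinely, always give a control portion 10 µM ALLN for 30 minutes before labelling, and believe only the bands that vanish.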